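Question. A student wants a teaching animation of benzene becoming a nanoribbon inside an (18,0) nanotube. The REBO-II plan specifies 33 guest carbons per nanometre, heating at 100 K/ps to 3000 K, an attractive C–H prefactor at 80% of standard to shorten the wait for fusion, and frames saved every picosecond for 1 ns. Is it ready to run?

Model answer. Damage to the host is the obvious worry, but that arises above 3000 K, which the plan never exceeds.

More important is a setting picked for speed with no intermediate value tested. Beyond some optimum, extra drive tends to carry material past the desired product. In peptide mass spectrometry, for instance, harder collisions can weaken the fragment signal, probably by smashing the very pieces being measured.

Here the drive is C–H weakening, and bond energy falls disproportionately with the prefactor, from 4.53 to about 3.2 eV. The animation would probably show carbon shedding its hydrogen and folding into a cage or inner tube.

The plan therefore needs revising. Ribbons form only around 3.7–4.0 eV, where fusion proceeds but enough hydrogen remains to cap the edges. The student should reset the prefactor and obtain 3.8 eV by raising the attractive exponent from 1.4344 to 1.54 Å⁻¹. Before rendering, they should test 1.50–1.57 at intervals of 0.01, and choose a run ending in a flat, hexagon-rich strip with roughly three bound hydrogens per ten carbons.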